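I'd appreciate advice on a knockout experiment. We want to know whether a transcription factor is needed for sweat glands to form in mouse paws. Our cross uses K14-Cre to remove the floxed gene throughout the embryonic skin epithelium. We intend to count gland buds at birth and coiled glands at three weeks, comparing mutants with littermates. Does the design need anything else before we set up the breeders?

Set up the cross as designed and compare gland numbers between genotypes. Use Cre-positive littermates with an intact copy of the gene as controls, and confirm loss of the gene product in mutant paw epithelium. Sample the same footpads in every animal, count buds and coils blind to genotype, and treat each mouse as one replicate.

Sweat gland genetics needs more preparation when the conclusion concerns one layer of the coil. K15-CrePR induced in adults, for example, recombines in myoepithelial cells along with luminal cells. Laboratories don't all see the same pattern, so people wanting a luminal trace must first test their own mice with layer markers and vehicle controls.

Your deletion covers the embryonic epithelium from which both layers develop. You are asking whether that epithelium can make a gland without the gene, and the answer doesn't depend on telling its later cell types apart. Missing glands would support an epithelial requirement, which is exactly the claim you want to test. Keep K14-Cre and collect at birth and three weeks.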